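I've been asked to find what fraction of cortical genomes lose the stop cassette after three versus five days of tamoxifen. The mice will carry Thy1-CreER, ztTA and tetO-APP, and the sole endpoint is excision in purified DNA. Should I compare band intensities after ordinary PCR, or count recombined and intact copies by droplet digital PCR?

This is a multistep switch, and such assemblies can stay silent even when each piece works elsewhere. With these partners, ztTA can give no detectable cortical transgene, for reasons unknown, where ROSA-LNL-tTA doubles or triples amyloid precursor protein. That would mislead me if I needed the protein, or inferred recombination from it.

But I am measuring the DNA itself. A failure after excision can't change my count, and poor excision would simply be my answer. The cross can stay as planned.

That leaves the choice of assay. Endpoint bands saturate and favour shorter products, so I'll use droplet digital PCR and report recombined copies over total copies for each mouse.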